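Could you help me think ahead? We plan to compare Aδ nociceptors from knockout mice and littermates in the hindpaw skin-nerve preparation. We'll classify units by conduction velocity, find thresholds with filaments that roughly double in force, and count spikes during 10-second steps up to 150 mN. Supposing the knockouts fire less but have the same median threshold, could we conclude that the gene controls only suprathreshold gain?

The word "only" would rest on two tests with unequal power to see a change. When readings are rounded into wide categories, different values get the same label, and the property measured that way tends to look untouched.

Your spike counts can move a little at a time, but each threshold is rounded up to the next filament. A fiber could need almost twice the force and keep its score. Medians readily settle on the same filament, and hand application adds noise. You might therefore assign the gene to gain when it also sets the force at which firing begins.

That result would show that evoked firing fell and filaments detected no threshold change, leaving threshold unresolved. Before claiming more, measure force at the first spike during a continuous, feedback-controlled ramp, starting with 0 to 100 mN over 10 seconds. Indirect evidence suggests that this catches shifts that filaments miss. Report the ratio between genotypes with its confidence interval, then replot step responses against force minus each fiber's threshold. Curves that converge would suggest a threshold shift, while a remaining difference in slope would support reduced gain.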